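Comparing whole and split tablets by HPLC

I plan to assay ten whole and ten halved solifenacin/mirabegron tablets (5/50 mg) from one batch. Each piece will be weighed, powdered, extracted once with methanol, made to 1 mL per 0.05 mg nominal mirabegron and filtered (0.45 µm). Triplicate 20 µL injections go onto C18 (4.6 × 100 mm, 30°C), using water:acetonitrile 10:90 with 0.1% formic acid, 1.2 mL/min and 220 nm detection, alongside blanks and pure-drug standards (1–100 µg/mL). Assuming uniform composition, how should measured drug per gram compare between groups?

A drug molecule in a halved tablet experiences brief exposure at the cut face, which is unlikely to change it during routine handling. Powdering then erases the distinction between groups. Lost crumbs remove drug and mass together, so weighing each piece compensates.

In methanol, the molecule must escape the matrix, and one extraction may leave some behind. However, final volume scales with dose, about 1,000 mL per whole tablet and 500 mL per half. With similarly scaled extraction, molecules meet the same conditions and reach about 50 µg/mL mirabegron and 5 µg/mL solifenacin, both within calibration.

On the column, 90% acetonitrile may allow early elution alongside excipients absorbing at 220 nm. Pure standards and solvent blanks would miss this, and absolute content could be biased, especially for solifenacin. To separate the groups, however, interference or recovery would have to differ between them, which is unlikely with identical excipient-to-drug ratios.

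Whole and halved tablets should therefore give the same measured amount of each drug per gram, within analytical scatter. Halves contain roughly half as much per piece, but uneven splitting does not alter their concentration.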